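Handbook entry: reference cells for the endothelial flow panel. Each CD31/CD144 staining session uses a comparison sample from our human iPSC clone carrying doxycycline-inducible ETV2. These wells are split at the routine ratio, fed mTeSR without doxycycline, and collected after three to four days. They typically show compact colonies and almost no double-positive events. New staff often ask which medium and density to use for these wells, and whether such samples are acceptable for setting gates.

1. Keep these wells in complete mTeSR, changed daily, because their purpose is to remain pluripotent. Insulin-containing medium is a problem when ETV2 alone is being induced, where it lowers endothelial purity and plain DMEM/F12 on a nearly confluent monolayer is preferred. These wells receive no doxycycline, so there is no conversion to impair.
2. Use the routine split ratio and collect before the colonies merge. Crowding or withdrawing maintenance medium would stress the cells and spoil the reference.
3. Feed them from a separate bottle, since stray doxycycline could switch on the transgene.
4. Inspect the wells before harvest. Compact colonies are the correct appearance for undifferentiated cells.
5. Dissociate with Accutase and stain alongside the test samples, including a viability dye, so that handling is matched.
6. Accept a near-zero double-positive fraction as the expected result. Use it with single-stain and fluorescence-minus-one controls to place the gates. If a clear positive population appears, check for sample carryover, doxycycline contamination or leaky expression before using the sample.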